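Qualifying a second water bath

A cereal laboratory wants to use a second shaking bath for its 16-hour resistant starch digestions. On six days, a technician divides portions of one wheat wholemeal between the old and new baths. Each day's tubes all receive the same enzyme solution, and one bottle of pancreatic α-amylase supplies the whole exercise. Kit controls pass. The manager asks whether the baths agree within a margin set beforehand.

An ordinary paired analysis answers this question.

Wholemeal results need extra care when they come from different α-amylase lots, since a lot change can double the reading without disturbing kit controls. Ratios between different flours also need care, because each flour may shift by a different factor. Here, however, one flour meets one bottle of enzyme. Neither a lot change nor unequal responses among flours can explain a gap between the baths.

Express the results on a dry-weight basis and average the tubes in each bath for each day. Subtract the old-bath mean from the new-bath mean to obtain six differences. Calculate their mean, m, and standard deviation, s. The 95% confidence interval is m ± 2.571 × s/√6. Pairing by day removes variation that both baths share.

Accept the new bath if the whole interval lies within the agreed margin. If it lies wholly outside, check temperature and shaking speed. If it crosses a boundary, agreement remains undecided. This decision requires no second enzyme lot.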